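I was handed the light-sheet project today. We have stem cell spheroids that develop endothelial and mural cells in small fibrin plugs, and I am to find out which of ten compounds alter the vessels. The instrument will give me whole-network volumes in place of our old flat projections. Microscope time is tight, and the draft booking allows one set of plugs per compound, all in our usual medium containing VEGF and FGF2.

Better imaging cannot reveal an effect that my medium hides. These factors shift growth from internal assembly toward outward sprouting, with little change in final amount, and a compound can wreck one while sparing the other. I therefore need every compound in both basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2 on days 2–12. I will culture them side by side, compare each with its own vehicle and keep hits from either. Evidence across lines is thin, so I will first check that ours shows both growth patterns.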